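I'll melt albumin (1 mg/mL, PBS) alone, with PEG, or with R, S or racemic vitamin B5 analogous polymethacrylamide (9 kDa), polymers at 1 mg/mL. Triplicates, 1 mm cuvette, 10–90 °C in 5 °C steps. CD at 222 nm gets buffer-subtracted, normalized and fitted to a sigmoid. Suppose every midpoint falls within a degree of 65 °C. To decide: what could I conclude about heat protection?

Let's follow the signal from the tube to the midpoint. We start with roughly 15 μM albumin and 110 μM test polymer, about seven chains per protein. That is enough for tight binding to show, though too dilute for much crowding.

In the cuvette, albumin's helices give the signal at 222 nm, but the chiral polymers can contribute too, and subtracting buffer leaves their share in. A constant contribution disappears on normalization, while a gentle drift mostly tilts the baseline. To hide real stabilization, it would have to pull the midpoint back by just the right amount. R and S contribute with opposite signs, and the racemate should contribute essentially nothing, so agreement among all three makes that very unlikely. Polymer-only scans would confirm it.

As we heat, albumin loses helix and can then remain dissolved, aggregate or settle out of the beam. Aggregation makes our midpoint an apparent one, tied to this concentration and heating rate. But with identical ramps the comparison remains fair, and it would take another coincidence for precipitation to cancel a real shift in every polymer sample.

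Finally, normalization discards how much signal was lost, and fitting reduces the curve to its centre. We should therefore compare the unnormalized changes too, since a polymer could preserve some helix without moving the midpoint. The 5 °C spacing is adequate for this broad transition, so a shift of several degrees should show, although one degree might not.

We can conclude that neither PEG nor any form of the polymer detectably raises albumin's apparent melting temperature at 1 mg/mL in PBS, and that chirality makes no detectable difference. By this measure, there is no heat protection. Whether they reduce aggregation or improve recovery after cooling is a separate question, which would need soluble protein measurements and a cooled rescan.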